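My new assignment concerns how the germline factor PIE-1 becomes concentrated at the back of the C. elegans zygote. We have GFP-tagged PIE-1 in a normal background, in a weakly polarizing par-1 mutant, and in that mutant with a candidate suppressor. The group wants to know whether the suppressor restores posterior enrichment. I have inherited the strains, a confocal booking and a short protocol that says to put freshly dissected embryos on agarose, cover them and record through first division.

A quick comparison could credit the suppressor with a difference that came from mounting. Covering a pad flattens embryos, and weak polarizers flattened while setting up their axis can behave inconsistently. Normal embryos usually tolerate it, so tidy controls would prove little. I need zygotes that did their polarizing inside the mother, which makes their age at covering my most important record.

1. I'll have the confocal and a 2% agarose pad ready before cutting adults in M9. Then I'll mount at once and write down when the glass touches the pad.

2. I'll stage immediately by transmitted light and log the delay. An embryo qualifies if its maternal pronucleus is already traveling toward the paternal one, or if it is older but has not passed my imaging stage. Two pronuclei can be visible while polarity is still being established, so their presence is insufficient.

3. I'll drop anything younger or ambiguous. Letting it develop on the pad would cause exactly the exposure I'm avoiding. If a slide offers nothing, I'll cut more worms.

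4. I'll make these decisions for all three strains before turning on the laser.

5. I'll image the midplane at nuclear envelope breakdown, adding pronuclear meeting where possible. The stages stay separate because weak gradients can decay in mitosis.

6. I'll average a broad lengthwise stripe, scale it to embryo length and take fixed anterior and posterior windows, A and P. With background B from untagged embryos, posterior enrichment is (P − B)/(A − B). PAR-1 RNAi should give a reference near one.

7. I'll plot enrichment against stage at covering. If the youngest accepted mutants are offset or noisier, I'll set a later cutoff for every strain and confirm on fresh embryos.

The support is a practical observation in one par-1 phosphorylation-site mutant, with no reported size, direction or mechanism. Comparing the mean and spread of deliberately early and late mounts, imaged at the same landmark, would show whether ours is sensitive.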